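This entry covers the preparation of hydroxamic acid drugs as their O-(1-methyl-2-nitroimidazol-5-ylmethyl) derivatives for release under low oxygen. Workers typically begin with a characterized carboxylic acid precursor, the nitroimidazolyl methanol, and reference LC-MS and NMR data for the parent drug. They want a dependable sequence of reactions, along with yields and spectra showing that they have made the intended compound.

Yields and spectra for masked hydroxamates usually come from coupling an acid with a preformed alkoxyamine. Here that alkoxyamine is unstable, with no established handling remedy, so install the mask by alkylation.

1. Keep amine and indole nitrogens Boc-protected so that they cannot compete.
2. Form the hydroxamic acid using carbonyldiimidazole (1.5 equivalents, dry THF, one hour), then hydroxylamine hydrochloride (2 equivalents, 18 hours). This order avoids the fragile intermediate.
3. Convert the alcohol to its chloride to provide the electrophile. Handle it as a potent alkylator.
4. Generate the hydroxamate with sodium hydride in dry DMF (−5 °C, 20 minutes). Because this combination can run away, use small, unheated batches.
5. Introduce the chloride and stir for 18 hours, warming to ambient temperature. Oxygen alkylation gives around 70–85%. Generality is unproven, so pilot with 1.0–1.1 equivalents of both reagents.
6. Cleave the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane, then remove free drug by HPLC to preserve selectivity.
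7. Verify the linkage by carbon NMR and loss of ferric chloride color, since the isomers share a mass.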